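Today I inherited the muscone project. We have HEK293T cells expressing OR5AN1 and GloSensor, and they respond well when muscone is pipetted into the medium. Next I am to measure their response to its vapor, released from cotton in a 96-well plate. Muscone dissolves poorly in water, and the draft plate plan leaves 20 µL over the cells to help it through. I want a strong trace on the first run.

I am changing the plan to 50 µL throughout, controls included. Poor solubility makes a shallow layer tempting, but that reasoning ignores how the cells and reporter fare with so little medium. Even for a musk, dropping to 20 µL is likely to leave me roughly a third of the signal. I will pipette carefully, because uneven filling could mimic differences in receptor activity. Few receptors have been examined this way, so I will later compare blank-subtracted peaks at neighboring volumes, including larger ones that leave the cotton untouched.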